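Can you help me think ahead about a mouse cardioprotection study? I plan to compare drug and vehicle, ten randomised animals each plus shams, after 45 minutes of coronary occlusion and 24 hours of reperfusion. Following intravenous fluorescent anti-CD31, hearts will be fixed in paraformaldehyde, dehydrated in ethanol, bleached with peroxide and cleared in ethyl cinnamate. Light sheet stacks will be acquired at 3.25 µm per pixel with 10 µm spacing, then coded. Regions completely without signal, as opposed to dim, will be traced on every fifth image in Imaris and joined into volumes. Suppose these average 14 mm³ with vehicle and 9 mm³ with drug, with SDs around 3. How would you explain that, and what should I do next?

Clearing and light sheet imaging work most easily in pale tissue, and they rely on light getting through and the label surviving. Heart is dense and rich in haem, and a reperfused infarct can contain haemorrhage, so optical shadows could imitate missing label. Your peroxide step addresses that pigment, and suitable synthetic dyes tolerate ethanol and ethyl cinnamate. Even labelling through the sham walls, with autofluorescence still visible inside the lesions, would leave little reason for concern.

Hand tracing relies on a recognisable boundary. Myocardium suits this well because its capillaries are so densely and evenly packed that a completely unlabelled patch stands out. Treating the lesions roughly as spheres, 14 and 9 mm³ differ in radius by about 200 µm, or over 60 pixels. A flatter or patchier lesion needs a smaller shift, but it would still have to be many pixels and consistently favour one group. With coded stacks and your strict criterion, tracer judgement is an unlikely explanation. Tracing every 50 µm is also ample for lesions of this size.

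Comparing absolute volumes assumes similar territories were made ischaemic, and mouse coronary anatomy varies. Randomisation makes that a source of scatter already reflected in your SDs. Explaining the whole effect would require the drug group's territories to be about a third smaller by chance, which is unlikely.

I would read your result as real protection: about 36% less myocardium lacking perfused, CD31-labelled vessels at 24 hours, a difference of 5 mm³ with a 95% interval of roughly 2 to 8. That fits a smaller infarct with better preserved microvasculature, although it does not tell you whether the drug acts first on vessels or myocytes. Next, confirm myocyte salvage with TTC staining normalised to area at risk in a separate cohort, then assess function and scar at about four weeks to see whether the benefit lasts.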